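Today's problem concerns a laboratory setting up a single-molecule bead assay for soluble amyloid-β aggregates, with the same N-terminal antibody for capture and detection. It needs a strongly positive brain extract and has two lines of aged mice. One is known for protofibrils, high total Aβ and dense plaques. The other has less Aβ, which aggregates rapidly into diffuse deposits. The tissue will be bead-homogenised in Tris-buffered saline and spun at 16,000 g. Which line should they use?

Most people would try the protofibril line first, expecting deposited peptide to pellet. But 16,000 g leaves large aggregates suspended, probably including fragments of diffuse plaques, while dense cores mostly sediment. The diffuse line can therefore give more signal despite having less Aβ and fewer small oligomers. At 100,000 g, that ranking can reverse. So choose by plaque compactness and spin together: diffuse deposits here, the dense-plaque line for ultracentrifuged extracts. The evidence is limited, so split each supernatant, spin half at 100,000 g, and compare dilution series on your own instrument.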